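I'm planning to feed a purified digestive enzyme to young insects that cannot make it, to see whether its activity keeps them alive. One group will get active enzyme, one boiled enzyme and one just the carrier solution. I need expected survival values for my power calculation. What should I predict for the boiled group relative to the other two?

Your boiled enzyme will be eaten, and it is still protein. In pectinase-null leaf beetle larvae, inactive protein lifts survival partway toward that with active enzyme. Check this possibility in your insects by piloting carrier against albumin at your enzyme mass, recording survival and intake per live insect. If you can't, pencil in the boiled group halfway and try values on either side. Halving the gap roughly quadruples the insects needed. Keep mass-matched albumin as a fourth group, verify the inactivation, and power your test of catalysis on active versus boiled enzyme.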